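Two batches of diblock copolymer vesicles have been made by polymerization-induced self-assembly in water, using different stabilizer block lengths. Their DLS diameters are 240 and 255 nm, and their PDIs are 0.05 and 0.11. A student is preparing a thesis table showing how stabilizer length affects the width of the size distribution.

Diffusing particles contribute exponential decays weighted by brightness, giving ln g₁(t) ≈ −Γt + μ₂t²/2 and PDI = μ₂/Γ². Thus PDI rests on a tiny curvature term. Aggregates shift it while dim spheres hardly register, so 0.05 may conceal the broader batch, and √PDI is unreliable.

In small-angle X-ray scattering, each mid-membrane radius R produces a minimum near q = π/R, which radius variation progressively erases. Fit that region with Gaussian-distributed vesicles, allowing for instrumental smearing, and tabulate σR/R, the relative standard deviation. Spheres can escape this fit too, so examine both batches by TEM.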